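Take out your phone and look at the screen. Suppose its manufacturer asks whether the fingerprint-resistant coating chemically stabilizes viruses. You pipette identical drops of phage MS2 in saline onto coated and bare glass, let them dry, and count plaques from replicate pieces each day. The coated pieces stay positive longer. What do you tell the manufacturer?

You cannot blame the chemistry yet. Drops bead on that coating, packing the same dose into less space, and virus dried at higher density stays infectious longer. So measure each footprint and divide the dose by the area actually wetted. Then repeat with that density matched. Spread equal doses and volumes over equal areas or, if the liquid pulls back, scale concentration in proportion to footprint and report the unequal doses and drying times. Include a tenfold lower density on both surfaces. Only a gap remaining at matched density suggests something beyond spreading.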